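To gauge the oxidative burst of neutrophils, immunologists stimulate blood and record the light emitted. Several mammals peak within about fifteen minutes, but horse blood takes nearly an hour, for reasons that remain unclear. A half-hour recording makes a slow response appear small. In general, an endpoint suited to fast cases undervalues slower ones.

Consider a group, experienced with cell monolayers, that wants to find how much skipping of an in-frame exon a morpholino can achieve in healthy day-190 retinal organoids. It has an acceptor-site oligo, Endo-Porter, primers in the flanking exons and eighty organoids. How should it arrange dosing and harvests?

The tempting choice is the familiar harvest within a week. That would be the half-hour recording again, with organoids as the horse and skipped RNA as the light. The oligo would be underrated, inviting a needlessly high dose.

The timescale has to be learned from the tissue itself. Sparse evidence indicates that skipping in mature retinal organoids grows for at least four weeks, to roughly a third after one 10 µM dose and above half with weekly dosing. The group should run both regimens with age-matched controls and harvest weekly for a month. If the last point is highest, the peak has not been found and sampling should continue. Extra time and doses come before extra concentration, because toxicity increases from 25 µM.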